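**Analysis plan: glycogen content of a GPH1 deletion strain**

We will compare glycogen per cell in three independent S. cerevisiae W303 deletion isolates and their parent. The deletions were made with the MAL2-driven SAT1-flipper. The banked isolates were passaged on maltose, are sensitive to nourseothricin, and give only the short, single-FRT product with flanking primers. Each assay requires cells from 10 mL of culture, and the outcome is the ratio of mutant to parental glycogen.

Cells will be grown in ordinary liquid YPD. Propagation on nourseothricin agar is needed while this flipper must remain integrated, because its carriers grow poorly in selective broth and can lose it without selection. The drug sensitivity and short PCR product show that these isolates have already excised it, so there is no marker to maintain.

We will therefore start drug-free cultures at equal density, shake them at 30 °C and harvest at the same growth phase. Glycogen will be normalised to cell number, and each isolate's ratio to the parent will be reported.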